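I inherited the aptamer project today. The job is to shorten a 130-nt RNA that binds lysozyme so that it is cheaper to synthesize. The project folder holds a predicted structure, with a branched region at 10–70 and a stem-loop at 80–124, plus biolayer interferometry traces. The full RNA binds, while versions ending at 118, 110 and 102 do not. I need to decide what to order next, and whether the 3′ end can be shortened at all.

All three endpoints fall inside the same stem-loop. Each leaves part of its 5′ arm without a partner, and those bases could pair with the branched region and spoil the binding site. I may therefore be looking at one folding accident three times. Rerunning the traces cannot tell me, and nobody has tested an RNA that lacks the whole stem-loop.

I will order versions ending at 79, 74 and 69, then deeper ones that remove the next whole branch. At matched loading and protein concentration, I will score the response as (variant − no aptamer)/(full length − no aptamer), taking my cutoff from the scatter of the controls.

The shortest reproducible binder will set my boundary, however many longer versions fail. I would like its neighbors to bind too, and I will stop only when the deeper cuts stay dead. Then I will trim the 5′ end, combine both trims, and check affinity and specificity.

Mispairing is only my hypothesis. If binding never returns, I will keep the long 3′ end.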